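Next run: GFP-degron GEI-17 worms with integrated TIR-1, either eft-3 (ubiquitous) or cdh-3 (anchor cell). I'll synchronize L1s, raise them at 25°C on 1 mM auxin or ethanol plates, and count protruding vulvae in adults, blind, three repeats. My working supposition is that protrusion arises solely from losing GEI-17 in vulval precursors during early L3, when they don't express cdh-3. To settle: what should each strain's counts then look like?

I'll start with whether depletion arrives in time. At 25°C, fed L1s reach early L3 in roughly 18 to 22 hours, whereas 1 mM auxin typically removes most of a degron-tagged protein within an hour or a few. The plate holds around ten micromoles of auxin, far more than the larvae can consume, and in the dark it should easily last the two to three days to adulthood. The eft-3 animals should therefore be depleted throughout the critical window.

Since auxin reaches every tissue, could the cdh-3 strain lose GEI-17 in its vulval precursors too? Degradation needs TIR-1 in the same cell, and TIR-1 made in the anchor cell won't diffuse into its neighbours. Stray expression would have to remove most of the precursors' GEI-17 during early L3, when the promoter is taken to be off there. Some vulval descendants do express cdh-3 around L4, but that is roughly six to ten hours later, too late to cause protrusion on this supposition.

I also wonder about TIR-1 degrading some protein without auxin. That can happen, but it would need to approach the induced loss to erase the contrast. A small background is more likely, and each strain's ethanol plates will measure it.

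So I expect the eft-3 strain to show many more protruding vulvae on auxin than on ethanol, though not necessarily in every animal. The cdh-3 strain should show about the same low count on auxin as on ethanol, probably zero to a few percent. That pattern would fit the supposition without proving the tissue or timing, since eft-3 depletion is widespread and continuous. A clear auxin-dependent rise in the cdh-3 strain would count against it.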